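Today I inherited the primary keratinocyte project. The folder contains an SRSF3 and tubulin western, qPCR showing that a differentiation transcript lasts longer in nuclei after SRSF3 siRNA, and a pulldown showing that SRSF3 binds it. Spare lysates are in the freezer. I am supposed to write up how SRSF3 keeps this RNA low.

I need to know what else disappeared. HeLa cells depleted of SRSF3 also lose some of the exosome adaptor NEXT, which could stabilize even an RNA that SRSF3 binds. Keratinocytes may differ, and tubulin cannot tell me. I'll blot the spare lysates for the NEXT subunits RBM7, ZCCHC8 and MTR4, plus RRP40, against a control dilution series. Unless those proteins and a known NEXT substrate prove unchanged, my draft will say that SRSF3 promotes turnover directly or indirectly, and will name adaptor loss as a possible cause.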